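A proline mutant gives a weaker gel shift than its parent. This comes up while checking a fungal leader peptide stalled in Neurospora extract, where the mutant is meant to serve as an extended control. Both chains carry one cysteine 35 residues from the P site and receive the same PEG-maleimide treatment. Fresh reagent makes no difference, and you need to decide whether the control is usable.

The likely cause is that the two chains have different maximum labelling levels. An extended chain may reach only about a quarter labelled even where it has left the tunnel, so a weak shift is no reason to discard it.

To resolve this, move the cysteine through positions 20, 25, 30, 35, 40 and 45 in both chains, continuing until each shows a floor and a plateau. Label under matched conditions and determine the background-corrected fraction shifted in the peptidyl-tRNA. Express every value relative to the plateau of the same chain, then locate the interval containing the halfway point. The control is more extended if that interval lies nearer the P site than the parent's. If the intervals match, you have resolved no difference at this spacing.

If inner sites stay unreactive after RNase release, do not count them as protected by the tunnel. Typical boundaries are known from only one bacterial peptide, so check yours against a known compact chain and a truncated, extended one in the fungal extract.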